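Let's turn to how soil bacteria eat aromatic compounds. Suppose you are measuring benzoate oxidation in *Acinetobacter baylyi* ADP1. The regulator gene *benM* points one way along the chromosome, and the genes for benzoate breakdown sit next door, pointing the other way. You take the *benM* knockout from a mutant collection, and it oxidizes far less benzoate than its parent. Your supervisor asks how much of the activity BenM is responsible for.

You will be tempted to subtract one rate from the other. But the label on that tube tells you only what somebody meant to remove. Collections are built from the gene boundaries accepted at the time, and a misplaced boundary can carry a deletion into the gene next door.

So look up the primers that made the strain, and find their homology arms in the parent sequence. Whatever lay between them is gone. If nobody kept the records, sequence across both ends of the cassette. Now read today's annotation on both strands. Did the benzoate genes lose coding sequence, a ribosome binding site, a promoter or a regulator binding site?

If so, you effectively have two mutations, and even an irrelevant regulator could look indispensable. Would more replicates help? No, because they all lack the same DNA. Removing the cassette won't bring it back either. You need a new deletion confined to the interior of *benM*, with its junctions sequenced. Measure that strain, and then give it *benM* alone on a plasmid. A clean mutant should recover, while a broken target stays broken.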